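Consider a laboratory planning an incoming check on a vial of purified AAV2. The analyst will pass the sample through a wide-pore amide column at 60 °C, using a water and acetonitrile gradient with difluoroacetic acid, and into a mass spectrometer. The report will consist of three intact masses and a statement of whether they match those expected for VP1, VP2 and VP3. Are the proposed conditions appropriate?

Each intact mass is obtained by deconvoluting a protein's series of charge states, which works even when neighboring proteins partly coelute. Coelution does matter when fluorescence areas are used to quantify VP1 and VP2 individually. At 60 °C it shifts signal from the former to the latter and about halves their ratio, so such work belongs at 25 °C. This report, however, contains only identities, and all three proteins remain identifiable by mass on the hot column. The analyst should retain 60 °C and match the masses as planned.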